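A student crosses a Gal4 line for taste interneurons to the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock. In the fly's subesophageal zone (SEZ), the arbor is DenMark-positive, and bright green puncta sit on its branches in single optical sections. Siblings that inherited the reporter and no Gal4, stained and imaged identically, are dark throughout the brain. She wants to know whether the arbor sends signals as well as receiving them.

Green signal at any location is a sum: observed signal = Gal4-driven Syt-eGFP + background. Only the first term marks the chosen neurons' terminals. Limited observations suggest that this reporter can add its own SEZ staining to the second term, making a dendrite look mixed.

Without Gal4, the first term is zero, so the siblings measure background directly. They are dark, so her puncta depend on the driver. The usual reading therefore holds. She can report that the arbor carries both dendritic and presynaptic markers, suggesting input and local output.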